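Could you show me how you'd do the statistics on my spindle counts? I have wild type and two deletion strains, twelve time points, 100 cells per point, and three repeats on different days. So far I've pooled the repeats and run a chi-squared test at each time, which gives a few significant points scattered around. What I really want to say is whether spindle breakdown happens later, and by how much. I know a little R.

Estimate one breakdown time for each strain on each day, then compare those times. Your replicates are the three experiments, so pooling cells hides the day-to-day variation, and twelve separate tests never estimate the delay.

1. Plot the fraction of cells with anaphase spindles against time, with one panel per day. I am assuming a synchronized release, so each curve should rise and fall.

2. For each curve, find when it falls to half its peak. With columns strain, day, time and frac, use:

```r
library(dplyr)
library(emmeans)

half_down <- function(t, y) {
  h <- max(y) / 2
  i <- which(seq_along(y) > which.max(y) & y <= h)[1]
  if (is.na(i)) return(NA_real_)
  approx(y[c(i - 1, i)], t[c(i - 1, i)], xout = h)$y
}

s <- d %>% arrange(time) %>% group_by(strain, day) %>%
  summarise(t50 = half_down(time, frac), .groups = "drop") %>%
  mutate(strain = relevel(factor(strain), "WT"), day = factor(day))
```

3. Fit a model that allows for each day running early or late, and compare both deletions with wild type using a Dunnett adjustment:

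```r
fit <- lm(t50 ~ strain + day, data = s)
summary(contrast(emmeans(fit, "strain"), "trt.vs.ctrl"), infer = TRUE)
```

4. Report each delay in minutes with its 95% confidence interval, and show all nine values, joined by day. A wide interval spanning zero means the result is inconclusive, and more repeats will help more than more cells.

5. Check whether the mutants simply enter anaphase later. Find the half-peak time on the rising side, subtract it from t50, and run the same model on that duration. A longer duration supports slower progression through anaphase or breakdown, whereas an equal shift in both times points to an earlier delay.

If a curve never falls to half its peak, the code returns NA. Report that as a minimum delay rather than dropping it, and sample for longer next time. If you scored the cumulative fraction past breakdown instead, fit a logistic curve to each series and use its midpoint in step 3.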